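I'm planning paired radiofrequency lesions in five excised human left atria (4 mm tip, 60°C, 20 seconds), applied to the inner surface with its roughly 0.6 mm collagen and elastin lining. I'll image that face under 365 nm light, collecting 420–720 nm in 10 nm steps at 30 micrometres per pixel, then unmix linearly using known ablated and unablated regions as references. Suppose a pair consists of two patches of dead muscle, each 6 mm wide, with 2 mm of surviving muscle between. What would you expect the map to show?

I'd expect two separate lesions, each about 6 mm wide with soft edges, and a strip of roughly 2 mm between them that reads as unablated.

Most of the fluorescence will come from the lining, which is bright under 365 nm light and lets little of it reach the muscle. Some of that visible emission travels down and returns, though, and coagulated muscle scatters more and absorbs differently than surviving muscle. That gives a modest spectral change for your references to pick out.

Could crossing the lining distort the outlines? Light should spread sideways by something like the layer's thickness, so I'd estimate roughly half a millimetre of smearing on either side of each boundary. That turns a step into a ramp while leaving its midpoint near the true edge. To lose the gap, each lesion would have to appear a full millimetre further inward, which is unlikely with 0.6 mm of lining.

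Outline each lesion at half its plateau abundance, and it should span about 200 pixels, with roughly 65 between the pair.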